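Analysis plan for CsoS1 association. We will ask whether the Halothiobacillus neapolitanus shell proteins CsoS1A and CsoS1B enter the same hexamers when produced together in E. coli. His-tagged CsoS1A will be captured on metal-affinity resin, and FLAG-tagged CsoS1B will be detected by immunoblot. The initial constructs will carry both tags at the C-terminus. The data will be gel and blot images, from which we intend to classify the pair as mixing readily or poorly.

A faint band from the initial constructs will not settle the classification. In Synechocystis, CcmK3 and CcmK4 co-assemble but give reduced signals when tagged at matching ends, while N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 gives an intense band. Other pairs work well with two C-terminal tags, so we will start with our existing design and proceed as follows.

We will confirm that the bait is soluble and co-express its His-tagged and FLAG-tagged forms as a positive control. Lysate, soluble fraction and eluate from the test pair will be run beside that control on a stained gel and an anti-FLAG blot.

Bait recovery will be assessed first, since an eluate lacking bait carries no information about mixing. If CsoS1A is scarce or fragmented, we will first try moving its tag. If it is intact and plentiful but CsoS1B is faint, we will try moving FLAG.

We will adopt a design that yields intact bait and a clear partner band, provided the band is absent when separately expressing cells are combined before lysis. We will report poor mixing only if the band stays faint after these changes, with good bait recovery and a working control.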